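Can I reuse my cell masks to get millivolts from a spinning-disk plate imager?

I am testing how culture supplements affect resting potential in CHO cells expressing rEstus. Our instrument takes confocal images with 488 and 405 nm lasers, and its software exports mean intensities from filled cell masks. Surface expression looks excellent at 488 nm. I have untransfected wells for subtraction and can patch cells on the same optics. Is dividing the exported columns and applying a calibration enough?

Best answer: Change the masks first. Sensor inside the cell can be almost invisible under blue excitation yet bright under violet, probably because it sits in acidic compartments. A confocal slice still includes any such compartments in its plane. They add to F405 without following surface voltage, making each cell look depolarized by a different amount. Your untransfected wells contain no sensor to subtract, and calibration absorbs only the average error.

Draw a band as wide as the visible rim in the 488 nm image. Overlay it on the 405 nm image and cut out portions that touch internal spots. Using those exact pixels for both lasers, after photoswitching has settled, calculate R = (mean F488 − background488)/(mean F405 − background405). Measure your patched cells identically at the same buffered pH, fit a Boltzmann curve, and read voltages from its steep portion.

The evidence for this choice of region is qualitative and comes from widefield imaging of HEK293T cells. Check yours by widening the band inward. If R drops, keep it narrow.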